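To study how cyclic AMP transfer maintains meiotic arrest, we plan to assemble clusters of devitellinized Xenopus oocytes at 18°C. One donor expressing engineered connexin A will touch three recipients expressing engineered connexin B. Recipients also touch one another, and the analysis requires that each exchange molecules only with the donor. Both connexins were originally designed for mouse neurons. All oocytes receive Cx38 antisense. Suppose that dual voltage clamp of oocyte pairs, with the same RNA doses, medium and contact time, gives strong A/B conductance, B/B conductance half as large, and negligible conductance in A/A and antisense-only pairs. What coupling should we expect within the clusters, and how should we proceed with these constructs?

Your clamp measures current passing from one oocyte into another, whatever channels carry it. Endogenous Cx38 or cytoplasmic bridges could therefore mimic B/B coupling, but they should also appear in the A/A and antisense-only pairs, which are negligible. B evidently docks with itself in oocytes, whatever selectivity it was designed to have in mouse neurons.

Because the RNA doses, medium and contact time match, you should expect the same in clusters. Each recipient would couple strongly to the donor and about half as strongly to each recipient it touches. With two such neighbours, its total lateral conductance would roughly equal its conductance to the donor. Conductance does not translate directly into cyclic AMP permeability, but you have no grounds to assume those junctions exclude it, so the planned arrangement fails your requirement.

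The donor, however, has no neighbour of its own type, so self-docking is harmless there. Putting B in the donor and A in the recipients keeps every donor contact heterotypic and makes every lateral contact A/A. Could the silent A/A pairs simply mean that A is not expressed? The strong A/B signal would then have to come from B recruiting residual Cx38. That is unlikely after antisense treatment, especially at twice the B/B conductance, so A is best read as functional but unable to couple appreciably with itself.

Reversal does change the direction in which cyclic AMP crosses the channel, and heterotypic junctions can rectify electrically. Between coupled oocytes at similar potentials, though, passive diffusion has no preferred direction beyond the concentration gradient. Sharing the donor's connexin among three contacts may weaken each link, but would not create links between recipients.

Keep the constructs and swap them, expressing B in the single donor and A in the three recipients at the tested doses, with Cx38 antisense throughout. Recipient cross-coupling is all but certain in the original layout, and your pair measurements leave little risk of it in the reversed one.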